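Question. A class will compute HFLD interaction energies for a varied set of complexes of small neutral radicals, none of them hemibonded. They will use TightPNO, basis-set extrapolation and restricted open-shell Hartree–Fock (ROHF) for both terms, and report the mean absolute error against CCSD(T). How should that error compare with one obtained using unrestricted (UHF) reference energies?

Model answer. A restriction required only for dispersion is also being applied to the reference energy. Carrying a constraint further than necessary hurts wherever the freer description is more accurate. That happens for aromatic radical cations with water, where UHF gives the better HFLD energies, perhaps through spin polarization, and it makes UHF the general default.

This set, however, consists of small radicals, and the quantity wanted is an average. For such systems the references perform about equally on average, although individual complexes can differ. Expect a similar mean error either way. The class can proceed with ROHF, adding its dispersion term to its counterpoise-corrected interaction energy.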